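Evidence of partial progress exaggerates success whenever a later or stricter requirement can fail independently. Valve endothelial cells grown from stem cells, for instance, may display the right markers when differentiation ends and then lose them unprompted, probably because of the growth factors used. They must be checked again at the experiment's endpoint.

Similarly, a low dose of a freezing additive may keep a thawed protein's light scattering steady although most of the protein is already insoluble. Arresting aggregates is easier than preventing them, so the protein remaining in solution must be measured.

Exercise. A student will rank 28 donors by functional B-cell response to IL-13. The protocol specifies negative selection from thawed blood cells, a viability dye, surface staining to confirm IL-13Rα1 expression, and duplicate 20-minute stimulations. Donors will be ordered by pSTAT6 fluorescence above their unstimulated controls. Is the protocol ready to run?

Solution. Every measurement concerns presence or initiation, so later failure would go undetected. Receptor staining and pSTAT6 match the valve markers and steady scattering. Nothing matches the endpoint check or the solubility measurement, and weak responders may consequently score well.

In this system, donors vary in a truncated IL-13Rα1 that still triggers pSTAT6 but holds back target-gene induction. Surface staining offers no protection, because it detects both receptor forms.

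The protocol needs a new primary readout before it runs. Add paired cultures, with and without 20 ng/mL IL-13, and stain for viability, CD19 and CD23 after roughly 24 hours. Order donors by the percentage-point gain in CD23-positive live B cells over the time-matched untreated culture. Retain pSTAT6 as a secondary measure, plotting it against that gain to identify discordant donors.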